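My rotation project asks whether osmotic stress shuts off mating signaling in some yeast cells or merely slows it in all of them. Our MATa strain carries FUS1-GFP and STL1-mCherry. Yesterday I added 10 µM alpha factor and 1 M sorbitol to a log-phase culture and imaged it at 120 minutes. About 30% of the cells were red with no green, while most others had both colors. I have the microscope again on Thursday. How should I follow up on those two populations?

Spend Thursday finding out whether the red-only cells are alive. Their share is about what sorbitol plus pheromone can kill in two hours, and dead cells can look mCherry-positive while making no GFP. Imaging more cells would only reproduce that ambiguity.

Make KCl your main condition, since it typically causes severalfold less death. Combine equal volumes of culture and normal-strength synthetic complete medium containing 20 µM alpha factor and 1.5 M KCl (1.12 g per 10 mL). Run yesterday's mixture beside it, along with each stimulus alone and an untreated sample. Give the reporter-free parent the same treatments, because red signal there cannot be mCherry.

At 0, 120 and 180 minutes, stain aliquots with 0.01% methylene blue and record the blue fraction among several hundred cells. The evidence across strains is thin, so verify survival in KCl too. Drop dead cells by staining, never by reporter color, and report how many you dropped.

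Then plot GFP in survivors across the three hours. If it rises late throughout the population, you are seeing a delay.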